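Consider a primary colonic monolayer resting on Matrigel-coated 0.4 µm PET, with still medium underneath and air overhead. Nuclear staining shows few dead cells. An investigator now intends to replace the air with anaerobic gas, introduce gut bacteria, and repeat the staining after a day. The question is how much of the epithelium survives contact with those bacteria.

Observed survival depends jointly on support, atmosphere, and bacteria. In air, cells receive oxygen from above. After sealing, oxygen as well as nutrients must arrive through the support, so aerobic health guarantees little. On standard membranes, even benign bacteria can then cause widespread loss.

Staining counts only attached cells. At similar cell density, surviving fraction ≈ covered fraction × (1 − dead nuclei/total nuclei), so image the entire membrane.

Preventing the loss requires a different support. Pores of 8 µm alone prevent confluence, so bridge them with collagen I, which may also soften the surface and spread nutrients.

The bridge must stay attached. Treat 8 µm PET with plasma for 5 minutes and 5% 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and dry.

It must also be thin. Set 200 µL of neutralized 1 mg/mL collagen per 12 mm circle at 37 °C for 30 minutes, then dehydrate at 40 °C for at least 5 hours. Rinse, mount, disinfect, and overlay 1% Matrigel.

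The mechanism is unproven and the evidence sparse, so compare both supports through the full exposure for each donor.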